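A yeast biologist would naturally assume that sorbitol, well tolerated alone, stays harmless alongside mating pheromone. Yet together at high doses they can kill about a third of the cells, by an unknown mechanism. The dead cells' fluorescence then suggests, falsely, that each cell answers only one signal. Tolerance belongs to particular conditions, and outside them injury can masquerade as a finding.

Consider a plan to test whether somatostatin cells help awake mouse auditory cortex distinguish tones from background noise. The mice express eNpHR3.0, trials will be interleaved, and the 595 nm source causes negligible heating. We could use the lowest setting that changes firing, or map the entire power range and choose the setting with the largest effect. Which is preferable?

The second option carries an exposure beyond what is known to be tolerated. Light without heating corresponds to sorbitol alone: it says nothing about light combined with an opsin that removes inhibition. Strong interneuron silencing can eliminate sound responses and leave the cortex bursting irreversibly. Illuminated and control trials would share that condition, probably concealing the cells' contribution. Dead yeast can be stained and excluded, but an altered network may leave no healthy subset to analyse, so prevention matters more.

Take the first option, approaching it from below. Record spontaneous activity and reference sounds before any light. Give brief pulses without sound, and stop when spontaneous firing first rises clearly, with 25–100% as a working range. Around 1–3 mW/mm² at the surface may be enough, but the same brightness can silence differently in different mice. Because the hazard is unquantified and bright light does not give the same results in every laboratory, test your own preparation: compare light-off firing, burstiness and evoked responses with the initial record, once after calibration and once when the session ends.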